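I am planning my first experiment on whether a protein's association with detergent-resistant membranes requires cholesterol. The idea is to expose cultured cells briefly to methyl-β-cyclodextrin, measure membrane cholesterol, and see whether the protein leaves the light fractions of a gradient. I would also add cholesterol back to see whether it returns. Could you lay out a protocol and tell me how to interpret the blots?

Plan to fractionate regardless of the cholesterol result, and measure other lipids too. In N2a cells extracted with Triton, mild treatment can displace insulin-degrading enzyme and some flotillin while bulk cholesterol reads normal and phosphatidylcholine and sphingolipid shares decrease. Add-back reverses this anyway. The cause could be loss of those lipids or an undetected loss of surface cholesterol. The evidence is narrow and labs disagree, so find out how your cells behave.

1. Treat with 5 mM cyclodextrin in serum-free medium for 30 minutes at 37°C, beside time-matched vehicle. Do at least three independent experiments.

2. Assay membrane cholesterol, and quantify phosphatidylcholine and sphingolipids by thin-layer chromatography against standards. Report each per milligram of protein, because percentages cannot establish absolute loss. This tells you what falls, though not what moves your protein.

3. Extract in cold Triton X-100 and run sucrose gradients. For your target and flotillin, divide light-fraction signal by total gradient signal. Blot total membranes too, to separate relocation from protein loss.

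4. Give parallel treated dishes 1 mM water-soluble cholesterol for 30 minutes at 37°C. That is a usable rescue, though not a proven best. Leave others equally long without cholesterol. Take both through lipid assays and gradients to reveal overloading or spontaneous return.

5. If cholesterol's role is still unclear, lower it another way, such as genetically reducing synthesis, and repeat the measurements. The same shift with the other lipids steady supports a role for cholesterol, without explaining cyclodextrin's action.

Should neither lipids nor proteins change, measure surface cholesterol before increasing the dose. Should the protein move with only cholesterol falling, and both return with add-back but not recovery, report cholesterol loss as a supported cause. Should it move with other lipids falling, or with no measurable loss, write "cyclodextrin-sensitive" and assign no lipid as the cause.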